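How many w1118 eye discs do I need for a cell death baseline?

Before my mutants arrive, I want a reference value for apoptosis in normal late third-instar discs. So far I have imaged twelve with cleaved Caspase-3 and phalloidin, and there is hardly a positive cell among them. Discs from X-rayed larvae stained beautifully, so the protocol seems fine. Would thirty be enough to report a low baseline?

The standard move is to trust the positive control and add discs, but neither step tests whether the antibody sees normal death. Caspase-3 staining can respond strongly after X-rays yet miss baseline apoptosis, and thirty discs would share that bias.

Spend the next dissection on anti-cleaved Dcp-1 (Cell Signaling, Asp216; try 1:200). It is rabbit-raised like your current antibody, so compare them on separate sibling discs. It may reveal dying progenitors lined up just anterior to the furrow. Reports are few and conflicting, with some labs seeing almost nothing, so see what your w1118 actually gives.

Keep the phalloidin, collect confocal stacks at fixed settings and make maximum projections. Within the eye field ahead of the furrow, use a single threshold to calculate:

Apoptotic index = Dcp-1-positive pixels / all pixels in the region.

If there is labeling, silencing *reaper*, *hid* and *grim* together in progenitors should remove nearly all of it. Give the marker, location and index as your reference. Two near-empty stains support only "little apoptosis detected under these conditions," because undetected death remains possible.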